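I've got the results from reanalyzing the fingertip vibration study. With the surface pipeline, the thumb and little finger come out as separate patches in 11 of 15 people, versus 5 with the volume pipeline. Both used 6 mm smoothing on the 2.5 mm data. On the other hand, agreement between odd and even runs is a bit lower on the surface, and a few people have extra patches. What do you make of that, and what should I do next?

All three changes could reflect weaker smoothing, since 6 mm on the surface averages fewer voxels than 6 mm in a volume. Less averaging keeps patches apart but leaves more noise, and heavier blurring can improve agreement without improving accuracy. Mixing less signal across the central sulcus may also help.

Next, define each finger's patch on odd runs and test its preference on even runs, then swap, in both pipelines. Check that the thumb lies lateral and inferior to the little finger. Repeat at 0 and 3 or 4 mm, since 6 mm is generous for digits. Include a volume kernel matched to the 6 mm surface one: pass white noise through both pipelines, including resampling, match the gray matter variance, and check against real residuals.

Extra patches that replicate may be real, as areas 3b, 1 and 2 each contain finger maps, but check for veins on the mean EPI. Treat the rest as noise. If the surface still separates fingers better at matched noise, use it. Otherwise, lighter smoothing is enough to explain the gain.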